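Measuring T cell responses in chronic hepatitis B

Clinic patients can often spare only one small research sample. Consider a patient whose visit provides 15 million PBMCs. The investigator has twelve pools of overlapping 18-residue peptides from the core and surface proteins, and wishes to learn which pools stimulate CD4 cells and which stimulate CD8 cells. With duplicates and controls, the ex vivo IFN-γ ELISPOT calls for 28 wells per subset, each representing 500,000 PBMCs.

Separate the entire sample once with anti-CD8 Dynabeads and plate both fractions. This provides 30 wells per subset, whereas depleting two halves provides 15. CD8 cells left on their beads need no added presenting cells and respond about as well as CD4-depleted PBMCs. Give them 3.3 µg/ml of each peptide, and give the unbound CD4 fraction 0.33 µg/ml. Either capturing CD4 cells on beads or giving them the higher dose may reduce their counts about threefold. These estimates are tentative, so check the doses and CD8 equivalence in known responders.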